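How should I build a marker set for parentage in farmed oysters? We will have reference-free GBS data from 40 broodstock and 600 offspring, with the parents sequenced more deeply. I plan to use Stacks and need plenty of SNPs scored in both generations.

Check the merging step. In some plant datasets cstacks silently drops shared tags, sometimes most, which is reason to test it in oysters. Pool sample-labelled consensus sequences as an artificial FASTQ and run ustacks with -m 1. Compare this with cstacks at matched settings, including your deepest and most divergent animals. If counts are similar, use either. If ustacks recovers nearly everything and adds many tags, use it, screening the extras for repeats and excess heterozygosity. Near-duplicates hide SNPs, so after filtering at 70% presence, collapse tags at least 98% identical, then align.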